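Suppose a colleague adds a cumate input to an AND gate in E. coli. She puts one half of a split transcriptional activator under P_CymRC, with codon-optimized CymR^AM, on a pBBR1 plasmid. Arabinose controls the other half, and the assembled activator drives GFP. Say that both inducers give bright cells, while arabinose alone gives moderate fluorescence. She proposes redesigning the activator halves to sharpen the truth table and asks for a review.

Redesigning the activator now would risk blaming it for an input that is already partly on. CymR^AM carries S110G and A171V, which raise expression without cumate and together narrow the usable dose range. That leak could supply the missing half in the arabinose-only cultures. She should restore both Ser110 and Ala171 while keeping P_CymRC and the codon-optimized gene. This gives a tighter input than swapping in the canonical circuit, although some expression remains. She should then repeat all four input combinations, with ethanol matched, and judge the activator from that truth table.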